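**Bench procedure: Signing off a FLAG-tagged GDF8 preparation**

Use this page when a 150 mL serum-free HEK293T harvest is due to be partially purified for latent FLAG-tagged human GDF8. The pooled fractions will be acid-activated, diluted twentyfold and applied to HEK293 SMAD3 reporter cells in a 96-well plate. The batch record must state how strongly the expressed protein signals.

A quick before-and-after reading overcredits GDF8. Acid brings out reporter activity in these HEK293T fractions even when the cells expressed no added ligand.

1. Purify 150 mL of empty-vector medium and pool the same fractions. This mock matters most, because it shows what the preparation contributes without your protein.
2. Adjust sample, mock and buffer to pH 2.5 with HCl. Neutralize with NaOH after one hour. The controls need acid because the background appears only afterward.
3. Dilute each twentyfold, include untreated mock and read at 18–24 hours. Quiet controls allow normal sign-off. Responsive buffer points to the treatment itself, so correct the neutralization and repeat.
4. If treated mock is the only active control, retest it and the sample with and without 100 nM GASP1. This antagonist blocks GDF8 and spares the background. Include comparably dosed pure mature GDF8 to prove that it works.
5. Sign off if the background cannot affect acceptance. Otherwise, avoid it by using the protease TLL2. Transfect reporters with 50 ng of its plasmid per well, add latent complex 24 hours later, and judge the batch against mock, GASP1 and no-TLL2 wells.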